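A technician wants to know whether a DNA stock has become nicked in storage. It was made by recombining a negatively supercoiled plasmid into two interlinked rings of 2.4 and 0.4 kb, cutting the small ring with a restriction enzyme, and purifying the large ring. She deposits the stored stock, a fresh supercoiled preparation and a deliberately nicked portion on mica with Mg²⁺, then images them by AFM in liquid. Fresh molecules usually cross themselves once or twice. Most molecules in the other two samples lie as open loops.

Cutting the small ring released the large one, so the molecules on this mica are single, unlinked circles. That settles how their shapes should be read.

Openness can mislead when small rings are joined in a right-handed catenane. The link induces positive writhe, allowing a nicked ring to fold into a loop that bunches the crossings. Negative supercoiling opposes the fold, while most of its own crossings disappear on Mg²⁺-treated mica. A nicked catenane can therefore look more compact than a supercoiled one. Here there is no partner ring to induce a fold, and the usual reading applies: nicked circles are the most open.

Proceed with the ordinary comparison.

1. Use the same buffer and deposition procedure for all three samples, and image at 0.5–1 nm per pixel.
2. Confirm that traceable circles are within about 7% of the expected contour length. At 0.34 nm per base pair, this is roughly 820 nm.
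3. Count self-crossings per molecule with the sample names hidden. Keep a tally of linear and untraceable molecules as well, since silently dropping tangled ones makes a sample seem more open.
4. Compare the stored stock's distribution with both references, preferably over several depositions.

Use the fresh preparation as the standard for intact DNA. Adsorption with Mg²⁺ shifts much of the linking deficit from writhe into twist, so one or two crossings are reasonable for a supercoiled ring of this size. Some intact rings will show none, which is why the judgment rests on populations.

The references differ in the expected direction, and the stored stock resembles the nicked one. The technician can conclude that it has largely relaxed, as expected from nicking, and should use the fresh preparation for work that requires supercoiled DNA.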